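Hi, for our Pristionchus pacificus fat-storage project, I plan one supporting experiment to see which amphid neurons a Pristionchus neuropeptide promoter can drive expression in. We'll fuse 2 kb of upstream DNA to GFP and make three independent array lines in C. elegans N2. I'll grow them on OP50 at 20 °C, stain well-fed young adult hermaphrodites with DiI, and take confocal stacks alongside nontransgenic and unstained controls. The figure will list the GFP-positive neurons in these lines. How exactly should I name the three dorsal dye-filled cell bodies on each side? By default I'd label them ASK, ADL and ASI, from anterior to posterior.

The promoter comes from Pristionchus, where amphid positions and dye filling can't simply be assumed to match those of C. elegans. But the animals under my microscope will be N2, and the source of the DNA doesn't change the identity of their neurons. The C. elegans map therefore applies. DiI normally fills ASK, ADL, ASI, AWB, ASH and ASJ, with the first three forming the dorsal row in that order from anterior to posterior.

Could my conditions disturb that pattern? Dauer remodeling can alter filling, but I'm using well-fed young adults. An array could occasionally affect a neuron's health or position, but three independent lines and nontransgenic controls should expose that. A rolled animal can confuse the order in a projection, whereas confocal stacks let me separate the two sides and see the row in depth. The controls also address mistaken overlap, since stained nontransgenic worms reveal DiI bleeding into the green channel and unstained transgenic worms show GFP alone.

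The remaining concern is that the promoter may drive expression in different cells in its native species. That would matter if I were claiming to map endogenous Pristionchus expression. This supporting experiment asks where the fragment can drive expression, and the figure lists the positive neurons in these C. elegans lines, so the claim matches the evidence.

I see no appreciable risk of misnaming the cells with the standard scheme. I'll go ahead and label them ASK, ADL and ASI from anterior to posterior on each side.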